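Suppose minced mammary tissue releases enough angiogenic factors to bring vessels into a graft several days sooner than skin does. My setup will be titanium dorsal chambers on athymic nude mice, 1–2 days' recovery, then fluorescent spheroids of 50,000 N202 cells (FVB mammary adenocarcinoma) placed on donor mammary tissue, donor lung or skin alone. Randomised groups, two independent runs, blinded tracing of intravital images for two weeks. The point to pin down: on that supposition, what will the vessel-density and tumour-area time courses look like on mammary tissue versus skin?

Vessel density should rise several days earlier on mammary tissue, and tumour area should follow it upward after a short lag. As a rough guide, vessels might enter at days 3–5 on mammary tissue and days 6–10 on skin. The area curves should start together and then separate, leaving the mammary tumours larger at two weeks, even if vessel density on skin has begun to catch up.

A 50,000-cell spheroid is roughly half a millimetre across, already near the limit of what diffusion can supply, so sustained expansion must wait for perfusion. An earlier blood supply therefore gives a head start in growth. Density can level off as vessels and tumour expand together, while the size advantage persists.

Could the nude hosts distort this? Their lack of T cells may alter absolute growth, but every group shares it, and they still mount a vigorous angiogenic response. It also spares the FVB cells and donor tissue from T-cell rejection. The expected sequence stands, with vessels appearing first on mammary tissue and faster enlargement following.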